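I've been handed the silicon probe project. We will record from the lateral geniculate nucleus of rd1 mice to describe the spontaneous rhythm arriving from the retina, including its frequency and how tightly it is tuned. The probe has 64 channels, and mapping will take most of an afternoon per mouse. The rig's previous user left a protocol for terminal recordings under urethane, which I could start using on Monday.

Moving my electrode into the thalamus won't protect the retinal oscillator from a systemic drug. Urethane drags it down to around 7-8 Hz and narrows it to roughly 1 Hz, so I would report a drug effect as precise tuning. I'll switch to ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), with 10% ketamine supplements starting within the hour and no diazepam. That should leave a retinal peak at 10-15 Hz, some 5 Hz wide, consistent in frequency with isolated tissue. The supporting evidence is slim, so I'll record from the cornea simultaneously and seek awake confirmation.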